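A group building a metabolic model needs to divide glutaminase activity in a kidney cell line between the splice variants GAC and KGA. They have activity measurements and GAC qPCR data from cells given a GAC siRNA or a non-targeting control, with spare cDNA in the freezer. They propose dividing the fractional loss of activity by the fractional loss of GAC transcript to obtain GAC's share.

Start with what produces the signal. Let T and S be GAC and KGA levels relative to control, and let w be GAC's baseline share of activity. If these variants supply all the activity, and each contribution tracks its transcript, relative activity is

A = wT + (1 − w)S.

Rearranging gives

w = (S − A)/(S − T).

The proposed calculation, (1 − A)/(1 − T), is the special case S = 1. Yet an siRNA matching one isoform often reproducibly shifts its sibling, upward or downward depending on the siRNA, and usually by less than the target. Rising KGA masks lost activity and makes GAC's share look too small. Falling KGA makes it look too large. Evidence for such shifts spans few genes and supplies no correction factor, so S must be measured for each siRNA.

The procedure follows from this.

1. Because S depends on the reagent, test preferably four GAC siRNAs separately. Include a non-targeting control, a second independent control transfection, a KGA knockdown and a pool against both variants.

2. Run qPCR for GAC, KGA and a shared region throughout, beginning with the frozen cDNA. Since product roughly doubles each cycle, each relative level is 2^(−ΔΔCt). Record T, S and T/S.

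3. Because noise also moves S, perform three independent transfections and trust recurring shifts larger than control variation.

4. Because transcripts add, confirm that the shared region approximates fT + (1 − f)S, where f is GAC's baseline transcript fraction.

5. Require T to lie well below both 1 and S. A shifted S is acceptable, but equal falls constitute whole-gene knockdown and send the denominator to zero.

6. Compare A with T, S and T/S, and calculate w for each siRNA. Agreement across opposite KGA shifts, and with the KGA knockdown, supports the estimate. Disagreement suggests off-target effects or activity that does not track RNA. Check protein levels before putting w in the model.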